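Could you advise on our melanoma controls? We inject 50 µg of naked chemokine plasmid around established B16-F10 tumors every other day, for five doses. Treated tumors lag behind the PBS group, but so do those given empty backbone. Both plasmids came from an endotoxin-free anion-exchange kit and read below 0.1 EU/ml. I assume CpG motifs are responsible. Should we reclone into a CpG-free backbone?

Repurify before you reclone. The Limulus assay misses some bacterial immunostimulants, and Triton X-114 extraction can remove most empty-vector activity without altering a single CpG.

Treat both plasmids identically, with endotoxin-free reagents. Bring the DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. Vortex with 0.03 volumes of TE-equilibrated Triton X-114, ice for 15 minutes, and warm at 37°C for ten. Spin at 400 × g for two minutes at room temperature and keep the upper phase. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve in TE.

Then compare PBS, kit-only backbone, and extracted backbone from one batch, matching dose and supercoiled fraction. Use growth curves, because survival and endotoxin readings may show no difference. If the delay vanishes, a contaminant is the likely cause. If it remains, DNA sensing deserves attention. Either way, judge your chemokine against extracted backbone.

The evidence is limited and the contaminant unidentified, so let that pilot decide whether recloning is worthwhile.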